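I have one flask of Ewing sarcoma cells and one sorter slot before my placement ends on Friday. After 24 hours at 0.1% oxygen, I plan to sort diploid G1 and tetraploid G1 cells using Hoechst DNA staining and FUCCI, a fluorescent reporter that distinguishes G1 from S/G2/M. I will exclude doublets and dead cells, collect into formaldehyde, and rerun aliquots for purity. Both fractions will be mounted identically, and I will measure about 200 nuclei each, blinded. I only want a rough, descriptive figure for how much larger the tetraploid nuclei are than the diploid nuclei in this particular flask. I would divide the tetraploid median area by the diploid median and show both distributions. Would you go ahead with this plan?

The figure to be recorded is a ratio of median nuclear areas. For it to describe ploidy, each sorted cell must have the assumed identity, and preparation must affect both fractions similarly.

Fixation and mounting alter area, but identical handling should cancel enough of this for a rough ratio. Doublets are excluded and would mostly be recognisable under the microscope. Two hundred nuclei give a reasonably stable median, and one flask is sufficient for a statement about that flask.

Identity is less secure. Hoechst cannot separate tetraploid G1 from diploid G2, since both contain 4C DNA, so that distinction rests entirely on FUCCI. The reporter must be made, escape degradation and become fluorescent. It is a known property of GFP-like proteins that this last step requires oxygen. After 24 hours at 0.1%, a diploid cell could therefore reach G2 with plenty of newly made S/G2/M reporter but little signal. A gate accepting green-negative 4C cells would call it tetraploid G1. If true tetraploids are uncommon, such cells could determine the median, and their enlarged G2 nuclei would look entirely plausible.

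The purity rerun would not reliably expose this, because it reads the same signals. Requiring red fluorescence helps, since in the usual two-colour system the red G1 reporter is destroyed during S phase, leaving these G2 cells mostly dark. However, true G1 cells born during hypoxia may also be dark, so some recovery of colour is needed. Existing protein can mature once oxygen returns, typically over tens of minutes to a few hours, with red often slower. Hoechst staining already offers an opportunity for this, and a short spell in air is unlikely to change a rough size ratio much.

The extent of dimming in this flask is uncertain, but the risk is credible and cheap to reduce. The sort should go ahead, with about 90 minutes in air at 37°C, including the Hoechst incubation, and with both fractions restricted to clearly red-positive, green-negative cells.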